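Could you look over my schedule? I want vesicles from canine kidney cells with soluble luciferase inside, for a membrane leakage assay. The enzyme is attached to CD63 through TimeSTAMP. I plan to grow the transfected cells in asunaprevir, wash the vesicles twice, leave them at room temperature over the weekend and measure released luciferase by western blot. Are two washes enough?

Your vesicles would form while the protease is inhibited, and such vesicles tend to stay uncleaved despite washing and waiting. Leave asunaprevir out, since cutting seems slow enough to permit loading anyway. Collect about 48 hours after transfection, purify, and use or freeze immediately.

Your cells and enzyme are untested territory, so blot equal particle numbers beside a 3 µM drug reference, and check one aliquot after a day at 37 °C. If free luciferase per particle is low, make a fresh batch, ideally with a DnaB mini-intein linker (C1A, S155D).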